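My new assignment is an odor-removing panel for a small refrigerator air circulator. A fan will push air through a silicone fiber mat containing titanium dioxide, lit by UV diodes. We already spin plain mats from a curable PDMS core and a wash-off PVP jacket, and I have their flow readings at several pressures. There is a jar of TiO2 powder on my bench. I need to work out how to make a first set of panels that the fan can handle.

Most people would stir the powder into the PVP and spin as usual. With ZnO, that can leave a virtually sealed silicone skin after washing, despite handsome initial fibers and very little retained oxide. The jacket conceals the state of the core. Whether TiO2 does likewise is unknown to me, so I will treat it as a risk to test.

My main batch will get its powder last. I will spin plain fibers onto 100 °C mesh, cure them there for 24 hours, and remove the jacket with three ethanol rinses. Borrowing the ZnO conditions, I will put a 100 mg mat in 40 mL of isopropanol with 8 mg of powder, apply 365 nm light at 5 mW/cm² for two hours, then rinse and dry. I must verify that TiO2 actually stays attached.

Alongside it, I will make a few jacket-loaded mats and several plain ones, and compare fusion and airflow after complete washing. Odor tests come afterward, because an active surface tells me nothing about whether the fan can move air through it.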